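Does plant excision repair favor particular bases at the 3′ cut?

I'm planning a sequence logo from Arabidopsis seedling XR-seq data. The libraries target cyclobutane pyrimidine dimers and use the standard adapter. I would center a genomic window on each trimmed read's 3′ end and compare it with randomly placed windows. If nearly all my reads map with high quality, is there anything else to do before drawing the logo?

Yes, there is one more step, or your logo may partly spell out your adapter. In human libraries of this kind, the genome just beyond short reads matches the 3′ adapter's first three bases far above chance. Arabidopsis shows the same motif more weakly. The likely explanation is that PCR misprimes on those bases within an insert, after which they get trimmed as though they were adapter. Mapping quality won't warn you, since a shortened read still maps.

Look up the three reference bases following each read. For a plus-strand read, take the three just above its highest coordinate. For a minus-strand read, take the three just below its lowest coordinate and reverse-complement them. If the triplet equals the adapter's first three bases, throw the read out regardless of length. Some matches are innocent, so put your random windows through the same rule to keep the comparison fair.

Some excess of two-base matches can survive, so distrust any remaining adapter-like letters. Filtering on two bases costs many more reads for little benefit. Stay with three, then draw your logo.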